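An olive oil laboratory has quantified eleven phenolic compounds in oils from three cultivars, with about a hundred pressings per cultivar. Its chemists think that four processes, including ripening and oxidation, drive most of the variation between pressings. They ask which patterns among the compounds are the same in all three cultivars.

Suppose each process adds a fixed compound pattern in varying amounts. Standardized within cultivar, the data are then Xᵢ = Fᵢ[C, Bᵢ]ᵀ + noise, with uncorrelated unit-variance scores Fᵢ, 4−s universal patterns C, and s private patterns Bᵢ.

Individual PCAs bend toward their own noise and mix C with Bᵢ. Consequently, identical patterns frequently score below .95 in congruence, even after optimal rotation. A true equality constraint, however, costs little explained variance, so we impose one and measure its price.

Least squares yields the algorithm. Begin with C from pooled oils and Bᵢ from what remains. Decompose Xᵢ[C, Bᵢ] = UDVᵀ by SVD and put Fᵢ = √nᵢ·UVᵀ for nᵢ pressings. Obtain C by regressing all oils on common scores, and Bᵢ by regressing one cultivar on its private scores. Iterate until stable.

Calculate explained variance R(s) for s from 0 to 4. Gains should collapse once every private pattern is freed, so select the peak of [R(s)−R(s−1)]/[R(s+1)−R(s)], checking both ends visually. Interpret C, rotated alone, as shared. Accuracy with just three groups is unestablished, so check it by simulating known patterns.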